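Calcium imaging is meant to reveal how much neurons fire by how much they glow. Yet in slices of mouse hippocampus, cells expressing the activity gene Fos give less light per spike. Nobody knows why, and in behaving animals they probably seem quieter than they are.

A statistic describing how activity cascades through a network can mislead too. Applied to slow imaging of a fixed group of cells, it drops when few are recorded. Each measure can separate groups on an incidental property.

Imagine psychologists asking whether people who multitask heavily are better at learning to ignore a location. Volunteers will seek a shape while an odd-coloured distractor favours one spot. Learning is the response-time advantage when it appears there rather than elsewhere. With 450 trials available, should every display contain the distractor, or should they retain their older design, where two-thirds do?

This advantage also grows with an incidental property, so people rich in it get undeserved credit. Like light per spike or cells recorded, distractibility raises the reading. Distractible multitaskers could be declared gifted learners.

The older design is better, because suppression partly measures attentional capture, and distractor-free trials reveal how much each person suffers. Subtract their response time from that with rare-location distractors, then test whether the correlation survives adjustment. Unlike a cell count, capture is noisy, so ideally fit all three conditions and multitasking in one hierarchical model. Finally, since a few extreme volunteers can create apparent consistency, repeat the reliability estimates and correlations without outliers on a plot of odd against even trials.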